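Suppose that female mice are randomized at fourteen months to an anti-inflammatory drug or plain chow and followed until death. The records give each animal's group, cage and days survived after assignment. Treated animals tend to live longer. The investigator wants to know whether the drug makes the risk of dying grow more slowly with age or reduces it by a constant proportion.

Start with risk that grows exponentially from assignment. This is the Gompertz hazard, h(t) = a·exp(bt), which doubles every ln(2)/b. Subtracting the groups' log hazards gives

log HR(t) = Δlog(a) + Δb·t.

Deaths cluster around some time T, so the data determine this line best near there. Calling its height there L gives

Δlog(a) ≈ L − Δb·T.

Thus many pairs of baseline and slope yield about the same benefit. Extra early deaths among treated mice pivot the line toward apparently slower aging, and unusually few pivot it the other way.

Now let each cohort's circumstances contribute their own tilt:

estimated Δb = general effect + cohort deviation + sampling error.

Adding mice shrinks only the last term. A significance test within one cohort cannot distinguish the first two.

It follows that you should report the Cox hazard ratio and survival curves, then fit an independent cohort separately. Independent variances add, so compare slope effects with z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), and baseline effects likewise. Classify the drug only if direction and magnitude recur. The typical size of cohort deviations remains poorly known.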